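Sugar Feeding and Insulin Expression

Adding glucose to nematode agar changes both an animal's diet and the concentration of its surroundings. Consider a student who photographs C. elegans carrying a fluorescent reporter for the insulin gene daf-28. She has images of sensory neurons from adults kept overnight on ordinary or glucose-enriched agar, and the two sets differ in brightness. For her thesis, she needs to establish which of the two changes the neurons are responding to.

Her experiment requires four parallel treatments: water (W), D-glucose (D), L-glucose (L) and sorbitol (S), with the solutes at equal molarity, such as 40 mM. A 24-hour exposure beginning at L4 limits developmental effects.

It is tempting to omit sorbitol, since L-glucose is physically matched to the natural sugar and is not metabolized. Yet the mirror form retains glucose's reactivity and may provoke the same response. Subtracting its effect can erase the very phenomenon under investigation. With sorbitol included, the change in mean brightness can be partitioned:

D − W = (S − W) + (L − S) + (D − L).

If effects are additive, these terms represent osmolarity, nonosmotic action shared by the glucoses, and action peculiar to D-glucose. Each needs a confidence interval, as does D − S. Equality of D and L removes only the last term and leaves the first two undecided.

The partition assumes that sorbitol imposes a comparable osmotic load, and it identifies no mechanism. L-glucose is inactive for some phenotypes, so its behavior must be established for every readout.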